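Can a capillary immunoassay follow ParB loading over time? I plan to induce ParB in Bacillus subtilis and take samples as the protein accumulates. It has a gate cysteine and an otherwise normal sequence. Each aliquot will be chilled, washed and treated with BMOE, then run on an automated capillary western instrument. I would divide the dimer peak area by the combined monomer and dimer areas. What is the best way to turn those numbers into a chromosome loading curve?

Those peak areas won't give you a loading curve. The instrument changes how you detect the dimer, but the limitation lies in the cells. In chilled B. subtilis, CTP hydrolysis keeps closed clamps rare, so gate dimers are barely detectable even when ParB forms bright foci and is enriched at parS. Measuring a small peak more precisely doesn't make it report occupancy.

Don't boost it with E78Q or E111Q. Both cross-link strongly, and removing the strong parS sites lowers the signal only mildly. They also localize less well than wild type.

Keep hydrolysis intact and take a ChIP sample at each time. Use anti-ParB serum and qPCR at parS, flanking DNA and a distant locus, then cross-check by imaging foci. This measures local enrichment rather than every DNA-bound molecule. Check ChIP-seq peak widths before comparing totals between times.

Any altered cross-linking protocol, such as one that skips chilling, is unproven. It would have to separate cells with and without strong parS sites and then track ChIP. For this time course, build the curve from ChIP.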